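When does "it's there" mean "it works"? I have been reading that red cells drained of cholesterol can be refilled to normal content and still filter badly. The cholesterol-rich patches at their rims stay missing, for reasons unknown, and a bulk assay cannot see that.

Malaria offers something similar. Cysts in a mosquito's gut seem to promise an infectious insect, but in the heat many infections never reach the salivary glands. In both cases the measurement stops short of the step that fails, so it is too optimistic.

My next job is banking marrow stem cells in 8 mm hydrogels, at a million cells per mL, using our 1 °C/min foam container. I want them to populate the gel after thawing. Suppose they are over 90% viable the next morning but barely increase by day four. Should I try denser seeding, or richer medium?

My morning stain is the gut count, and division is the journey to the glands. If I let the stain acquit the freezing step, I could waste weeks on culture conditions. Stalled growth, low secretion and late death can all follow good early viability, probably through overfast cooling. Containers sharing a rating vary about threefold in cooling time.

So I will first log a dummy vial in the loaded container, four times. If −10 to −40 °C takes well under 30 minutes, I will insulate and remeasure. Then I will compare thawed and unfrozen gels at 24 and 96 hours for death, secretion and total cells.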